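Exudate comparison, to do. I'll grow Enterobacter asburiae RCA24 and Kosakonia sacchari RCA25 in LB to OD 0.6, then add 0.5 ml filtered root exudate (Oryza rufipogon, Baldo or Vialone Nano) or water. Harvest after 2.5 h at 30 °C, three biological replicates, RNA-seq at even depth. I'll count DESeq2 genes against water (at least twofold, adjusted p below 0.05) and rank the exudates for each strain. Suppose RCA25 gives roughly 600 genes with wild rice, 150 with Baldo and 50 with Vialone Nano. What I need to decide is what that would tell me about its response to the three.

RCA25 would be showing its broadest transcriptional response to wild rice exudate, an intermediate one to Baldo and the narrowest to Vialone Nano, for these preparations at 2.5 hours.

Could the twofold cutoff have created that order? It omits small changes, but all three comparisons share the threshold, water control, replication and depth. Moving it could swap close counts, whereas these differ by steps of fourfold and threefold. A reversal would require a cultivar to shift hundreds of genes slightly while wild rice shifted few that way, yet strong responses usually bring many small changes too. The exact counts depend on the cutoff, but I can keep the ranking.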